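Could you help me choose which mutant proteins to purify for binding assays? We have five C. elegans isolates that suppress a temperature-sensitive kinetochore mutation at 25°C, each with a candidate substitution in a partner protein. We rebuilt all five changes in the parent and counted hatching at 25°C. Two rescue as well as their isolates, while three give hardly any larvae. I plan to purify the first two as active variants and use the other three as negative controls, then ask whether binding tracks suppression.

Go ahead with the two that match their isolates, once independent lines agree. They need no further temperatures to establish causality. The other three are not yet safe negative controls. Their isolates may have survived 25°C with help from additional variants, leaving a real suppressor too weak to rescue alone. If such a protein bound better, you could wrongly conclude that binding is unrelated to suppression.

Classify those three before purifying them, chiefly by retesting under slightly less heat.

1. Revert each candidate in its isolate, and introduce each into wild type to measure any harm it causes.
2. Count hatching in the parent at half-degree intervals below 25°C until survivors emerge. Near that boundary, a small functional gain can produce many more larvae. Even 24.5°C may reveal it, but the evidence is too limited to prescribe an offset.
3. Settle on a series covering that boundary, 25°C and the intervening intervals before scoring the edited strains again. Present the complete series.
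4. Assay the parent, isolates and all edits side by side throughout. Record temperature at plate level, and hold the stage and length of the shift constant.
5. Calculate hatched over laid for each mother, comparing genotypes at each temperature separately.
6. Where a substitution is harmful alone, compare the double mutant with the product of the single-mutant viabilities. For instance, 0.10 and 0.50 give an expectation of 0.05.

Then assign the proteins. Variants that rescue only at milder temperatures form a partial-suppressor group, with their isolates' extra survival probably reflecting other contributors. A variant whose reversion abolishes rescue is necessary in its isolate and should also stay out of the negative group. Confirm assignments with independent edits and, if possible, by imaging chromosome segregation.

Use a variant as a negative control only if reversion leaves survival unchanged and the rebuilt allele fails even at the parental boundary. Include the wild-type partner protein as your binding reference.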